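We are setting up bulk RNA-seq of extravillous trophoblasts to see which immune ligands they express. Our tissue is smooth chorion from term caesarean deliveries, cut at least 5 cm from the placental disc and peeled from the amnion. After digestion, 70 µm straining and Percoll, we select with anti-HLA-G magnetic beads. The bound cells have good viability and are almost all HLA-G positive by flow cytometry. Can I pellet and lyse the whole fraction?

Yes, you can. Lysing a whole HLA-G eluate causes trouble when the starting material is villous, as with first-trimester placental digests. Villi are covered in syncytiotrophoblast, which sheds weakly HLA-G-positive, multinucleated fragments that have to be separated by size under a microscope. Your tissue is smooth chorion taken well away from the disc, and it has no such syncytial covering. Picking or fine filtration would cost you time and cells without a corresponding benefit.

Proceed with the ordinary workflow.

1. Wash the column as the manufacturer directs, take it off the magnet and flush the cells out with about 1 mL of chilled buffer. Keep the tube on ice.
2. Take your normal cell count and viability reading, and confirm that the yield meets the input requirement of your extraction kit.
3. Keep a small portion for flow cytometry so that every donor has a recorded HLA-G purity. Including CD45 will show whether leukocytes have come along.
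4. Pellet the remainder for 5 minutes at 300 × g and 4°C. Resuspend it in 1 mL of cold PBS and repeat the spin.
5. Draw off the supernatant, add lysis buffer straight away and mix until the pellet has dissolved. Extract the RNA or store the lysate at −80°C.
6. Treat with DNase, check RNA integrity and prepare the libraries together where possible. Keep digestion and handling times similar between donors.

When the reads arrive, confirm that HLA-G is high. Look at VIM, CD68 and HBB for stromal, macrophage and erythroid carryover, respectively. The first two deserve most attention, because maternal decidua adheres to the chorion and its cells express immune ligands of their own. Some CSH1 or PSG expression is compatible with extravillous trophoblasts and is no reason to add purification. If these routine checks are satisfactory, go on to your ligand analysis.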